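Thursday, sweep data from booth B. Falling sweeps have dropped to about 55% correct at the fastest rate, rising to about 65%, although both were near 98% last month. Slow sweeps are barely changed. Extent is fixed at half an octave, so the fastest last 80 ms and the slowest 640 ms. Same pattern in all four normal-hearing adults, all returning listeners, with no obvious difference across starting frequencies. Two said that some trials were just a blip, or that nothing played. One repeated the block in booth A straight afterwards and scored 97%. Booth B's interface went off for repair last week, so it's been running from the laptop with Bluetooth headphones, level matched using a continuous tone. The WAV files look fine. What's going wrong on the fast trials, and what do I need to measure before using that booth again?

The Bluetooth chain is almost certainly swallowing the start of each sound. Many headphones mute during silence and take a moment to reopen, which could remove most of an 80 ms sweep while leaving plenty of a 640 ms one. My continuous calibration tone would have held them open. Laptop audio enhancements or power saving are the next suspects.

The quickest check is to run the fast block with continuous low-level noise mixed in, then without it on wired headphones from the same laptop. Recovery in both implicates Bluetooth gating. If wired playback also fails, I'll disable enhancements and audio power saving, and check the playback buffer.

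The fix is wired headphones on a borrowed interface or the laptop's own socket, with the audio stream held open. Padding with digital silence may not keep a gate open. Until then, I'll use booth A.

Before reopening B, I need to record the headphone output on a coupler, using the real experiment and its longest silent gaps. About 20 repeats of the fastest and slowest sweeps in each direction should expose intermittent losses. I'll compare duration, onset ramp, frequency extent, level and latency with booth A, recalibrate for the replacement headphones, and confirm that one listener is back near 98%.

All booth B sessions since the swap need flagging and repeating, including the slow sweeps, whose onsets were probably clipped too.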